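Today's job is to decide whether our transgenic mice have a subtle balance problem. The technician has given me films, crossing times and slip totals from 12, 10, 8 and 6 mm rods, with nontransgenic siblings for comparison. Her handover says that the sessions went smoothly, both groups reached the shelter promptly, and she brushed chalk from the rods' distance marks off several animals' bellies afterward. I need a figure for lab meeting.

Chalk on their bellies suggests that some mice crawled. Crawling can be about as quick as walking, so prompt arrivals could conceal poor balance.

Before plotting, I'll blindly mark every film as walked, crawled (dragging or gripping the sides) or failed, and calculate each mouse's walked share of all attempts. That goes beside times and slips for every rod, because the groups might separate only at middle sizes or only at the thinnest.

Fast crawling isn't a consistent finding across labs, so I'll time both styles on matching rods.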